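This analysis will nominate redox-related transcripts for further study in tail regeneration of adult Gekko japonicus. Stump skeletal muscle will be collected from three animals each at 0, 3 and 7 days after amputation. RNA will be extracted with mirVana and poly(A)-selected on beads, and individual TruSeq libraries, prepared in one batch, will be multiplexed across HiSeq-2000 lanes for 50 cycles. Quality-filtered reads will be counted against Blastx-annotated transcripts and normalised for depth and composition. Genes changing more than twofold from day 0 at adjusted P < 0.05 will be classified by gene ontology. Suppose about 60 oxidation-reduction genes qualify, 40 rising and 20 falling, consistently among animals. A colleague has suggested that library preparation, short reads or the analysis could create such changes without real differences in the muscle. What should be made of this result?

Let's begin with what a count measures: a transcript's share of the polyadenylated RNA, multiplied by how efficiently we capture and map it. That efficiency varies with length, GC content and sequence, but we are comparing each transcript with itself across days, so a fixed bias cancels. To manufacture this result, a bias would have to differ more than twofold between time points and repeat across animals. With individual libraries made in one batch and multiplexed across lanes, we have little reason to expect that. Poorer RNA from injured tissue could track time, but substantial degradation would show in integrity traces and as 3′-skewed coverage.

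What about the short reads and analysis? Fifty bases are ample for counting most transcripts, although close paralogues can share reads and Blastx can misname a family member. That might affect a few identities, but hardly sixty changes. Composition normalisation deals with shifts in dominant muscle transcripts, and a simple scaling error would push genes one way, whereas we have forty rising and twenty falling. If nothing had changed, we would expect the days to intermingle and few or no genes to pass both thresholds.

We should also ask whose RNA this is. An injured stump gains inflammatory cells and progenitors, so some rises may come from incoming cells and some falls from a smaller share of mature fibres. That is likely to contribute, but these would still be real differences in the sampled tissue, and useful ones for nominating candidates.

We can therefore accept the result as real changes in the relative abundance of redox-related transcripts after amputation, and the colleague's explanation is unlikely. We would take forward the largest, best-annotated changes, confirm them with paralogue-specific RT-qPCR, and use in situ hybridisation to find the cells responsible. Whether they drive regeneration is the question for that follow-up work.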